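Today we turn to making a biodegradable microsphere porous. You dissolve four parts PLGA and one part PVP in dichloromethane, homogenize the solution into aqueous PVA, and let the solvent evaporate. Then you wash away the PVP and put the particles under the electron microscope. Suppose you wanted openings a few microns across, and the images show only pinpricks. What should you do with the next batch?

Begin by dividing your oil volume by your bath volume. Pore size peaks over a narrow range of that number. Near 1%, expect submicron pores. At 2–2.5%, expect micron-scale ones. By 3%, they shrink or vanish. Pinpricks therefore cannot tell you which side you are on.

You might reason that the solvent should stay below its solubility in water, about 1–1.5%, so that droplets set quickly and trap the PVP. That can leave you with half or a third of the oil you need. Perhaps PVP domains need some time to grow, though not enough to escape, but that idea is untested.

So multiply the bath volume by 0.02. For 100 mL, use 2 mL of oil. Run 1.5, 2.5 and 3 mL alongside it, change nothing else, and measure pores on several particles from each.

Do make that check, because the window rests on a single formulation. Repeat it whenever polymer grade, concentration, mixing or evaporation changes, and do not assume it applies to other solvents, other porogens or double emulsions.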